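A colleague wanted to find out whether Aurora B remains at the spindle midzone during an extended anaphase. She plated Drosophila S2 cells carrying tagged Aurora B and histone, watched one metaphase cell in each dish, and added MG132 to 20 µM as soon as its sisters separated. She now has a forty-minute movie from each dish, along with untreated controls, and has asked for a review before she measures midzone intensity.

A quick analysis would report ordinary mitotic exit as the behaviour of Aurora B under proteasome inhibition. In S2 cells, MG132 given at separation comes roughly 30–60 minutes too late, so the remaining cyclin B is destroyed before the drug acts. Slow uptake is the likely reason, although this is untested. Her timing would suit human U2OS or RPE1 cells.

She should inspect her movies for decondensation and reforming nuclei. Since nobody can predict onset half an hour ahead, the repeat must treat many cells and choose among them later.

1. Mark many metaphase cells in drug-free medium. Do not favour those about to separate, because they will probably escape.
2. Take one baseline round, allowing about five minutes per round.
3. Add MG132 to 20 µM straight away, note the time, and leave it in.
4. Follow all positions for at least an hour. Normal exits early on are expected and are no reason to stop.
5. Keep the cells that begin anaphase about 30–60 minutes after addition. Those still in metaphase beyond that will probably remain there.
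6. Continue until at least two hours after dosing to capture an hour of arrest, imaging the chosen cells faster if needed.
7. Confirm that chromatids stay separated and condensed, without nuclear reformation, long after controls exit. In a spare dish, 10 µM RO-3306 given after 30–60 minutes of arrest should inhibit Cdk1 and cause almost immediate exit.

She should classify each cell from its entire movie and measure the midzone only before any reversion to a metaphase-like arrangement. Untreated anaphases remain an essential comparison, because the held cells retain Cdk1 activity.

The window is based on few cells at one dose, and the yield is unknown. She can check it in her first repeat by plotting each cell's fate against the time from addition to onset.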